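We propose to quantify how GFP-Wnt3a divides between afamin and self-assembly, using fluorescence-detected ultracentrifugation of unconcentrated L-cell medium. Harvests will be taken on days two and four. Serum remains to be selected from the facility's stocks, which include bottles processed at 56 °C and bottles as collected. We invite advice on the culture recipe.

The stocks differ in thermal history, and materials that look interchangeable can differ in their most delicate activities. Some virophages, which are viruses dependent on giant viruses, reportedly become noninfectious through freezing alone, although the reason is unknown. Here the serum supplies one of the partners being measured, so a processed bottle would make Wnt3a seem to favour self-assembly more than it does.

Please specify unheated serum from a single lot. The 56 °C step impairs formation of the afamin complex, probably by harming afamin itself, giving a smaller 7 S peak and predominantly high-molecular-weight Wnt3a. Report fractions by area. Allow for about half the signal being in large assemblies anyway, and retain them in the analysis, since they appear active and can be dissociated by Wnt-binding proteins.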